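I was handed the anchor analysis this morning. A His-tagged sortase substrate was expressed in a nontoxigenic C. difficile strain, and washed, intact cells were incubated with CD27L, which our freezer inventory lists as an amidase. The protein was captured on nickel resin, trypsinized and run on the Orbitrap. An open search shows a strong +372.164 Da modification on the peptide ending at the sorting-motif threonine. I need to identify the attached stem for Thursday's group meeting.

I should draw this stem with D-Glu first, meso-diaminopimelate (mDAP) second and D-Ala last, and mark it provisional until I have read the fragments. The amidase label suggests a tripeptide starting at L-Ala, but CD27L digests of intact cells can lack that residue. A tetrapeptide trimmed this way weighs exactly the same.

The deciding evidence will be a 129.043 Da Glu loss that leaves Ala behind, with y ions shifted by 243.122 Da. An 89.048 Da loss would place Ala at a C terminus. If I instead see losses of 71.037 and 200.080 Da, I will favour the untrimmed tripeptide. I need several consistent ions that the protein itself cannot account for. Threonine-containing y ions at +172.085 Da would establish mDAP as the attachment point.

Next I will search both trimmed and untrimmed candidates, looking especially for the alanine-free form (+301.127), the Gly-ending form (+358.149) and the trimmed dimer (+673.292).

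The precedent is thin, and my stereochemistry is inferred. I also cannot attribute the cut to CD27L without digesting purified, enzyme-free walls.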